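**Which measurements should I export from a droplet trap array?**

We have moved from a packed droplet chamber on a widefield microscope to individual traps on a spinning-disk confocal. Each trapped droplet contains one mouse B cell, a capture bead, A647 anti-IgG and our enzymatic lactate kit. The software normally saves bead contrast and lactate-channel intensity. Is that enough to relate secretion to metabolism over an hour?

**Best answer:** Also export A647 intensity over the entire droplet. Together with the kit, a sizable subset of B cells destroys that fluorescence, and bead contrast can disguise the damage. Changing the optics leaves this chemistry intact.

Load matched arrays with and without kit, including your most activated cells, and image at ten-minute intervals. Compute 100 × (initial intensity − minimum later intensity) / initial intensity. Your threshold is the median plus three standard deviations among occupied traps lacking kit. Inspect anything above it for drift or misregistration.

Neighboring empty droplets control for laser bleaching, while cell-free mix plus lactate tests the reaction itself. In a separate diagnostic array, about 10 mM N-acetylcysteine, applied for 30 minutes before loading and kept in the droplets, should suppress the fading.

Report the affected percentage per condition, and treat those IgG values as unmeasurable. The remainder underrepresents high lactate release, so check its secretor frequency and rates against the kit-free array. If many traps are affected, rely on that array for population IgG.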